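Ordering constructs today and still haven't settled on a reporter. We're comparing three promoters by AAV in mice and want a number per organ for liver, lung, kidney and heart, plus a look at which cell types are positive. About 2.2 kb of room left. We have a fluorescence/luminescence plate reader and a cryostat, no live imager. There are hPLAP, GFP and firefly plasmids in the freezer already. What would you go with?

I'd go with hPLAP, provided yours is the membrane-bound form rather than secreted SEAP. It gives you both a sensitive plate assay and a stain that avoids the autofluorescence of liver and kidney. The coding sequence is about 1.6 kb, so check that your longest promoter and polyA keep the genome within about 4.7 kb, including ITRs.

Use about five mice per promoter plus a vehicle group, and harvest at three to four weeks. Perfuse with PBS and split each organ. Homogenize one piece with detergent, heat at 65 °C for 30 to 60 minutes to suppress endogenous phosphatases, and read with 4-methylumbelliferyl phosphate at about 360/450 nm. Report activity per mg protein against the same organ from vehicle mice. Kidney homogenates can retain high background despite heating, so count only an excess over vehicle that staining or reporter mRNA confirms. Vector genome qPCR will separate promoter strength from delivery.

Fix the other piece in 4% PFA for a few hours, cryoprotect and section. Heat the slides in PBS the same way and stain with BCIP/NBT, using marker antibodies on adjacent sections.

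GFP is better if identifying cells by co-staining is your main aim, particularly in lung, where thin neighboring cells are hard to separate with a precipitate. Firefly wins if the promoters are very weak and the numbers matter most, or if you must quantify low kidney expression, which phosphatase background can hide. It works in lysates without an imager, but its histology is less dependable.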